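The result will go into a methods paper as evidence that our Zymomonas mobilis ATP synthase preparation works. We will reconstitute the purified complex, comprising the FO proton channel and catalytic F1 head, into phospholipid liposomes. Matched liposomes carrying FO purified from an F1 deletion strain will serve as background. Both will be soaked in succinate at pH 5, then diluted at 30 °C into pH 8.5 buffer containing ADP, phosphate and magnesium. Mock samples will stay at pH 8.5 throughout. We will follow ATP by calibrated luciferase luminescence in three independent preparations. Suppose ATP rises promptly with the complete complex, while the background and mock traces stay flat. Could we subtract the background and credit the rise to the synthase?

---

The first alternative source of signal is your ADP, which commonly contains some ATP and is also a substrate for any adenylate kinase that copurifies. That enzyme turns two ADP molecules into ATP and AMP, and it could be more abundant in the complete preparation than in the one from the deletion strain. However, neither source needs a proton gradient. Contaminating ATP would give an offset in every sample, and the kinase would make the mock containing the complete complex rise too. Flat mocks exclude that explanation.

The succinate soak loads the liposomes with protons, but it also carries acid into the assay buffer, and luciferase output depends on pH. Dilution could therefore shift the light signal without any new ATP. Your FO liposomes receive the same succinate, mixing and temperature change, though, so an artefact of that kind would show up in their trace. Succinate could also feed contaminating respiratory enzymes, but any gradient they generated would still need the synthase to make ATP.

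FO without its head is an open proton channel, so the background liposomes probably lose their gradient faster than the complete ones. That would matter if you were using them to match proton retention. Here they only need to report the signal from lipid, buffer and the jump, and a gradient across a bare membrane cannot phosphorylate ADP however long it lasts. As for the driving force, 3.5 pH units at about 60 mV each gives roughly 210 mV initially, enough to make prompt synthesis plausible. The acid might inactivate some enzyme, but that would reduce the yield and could not create a rise.

Yes, with the traces you describe in three independent preparations, you could confidently subtract the background and credit the rise to the synthase. The signal would require both the complete complex and the pH jump, which is the evidence your methods paper needs to show that the preparation makes ATP from a proton gradient. Go ahead as planned.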